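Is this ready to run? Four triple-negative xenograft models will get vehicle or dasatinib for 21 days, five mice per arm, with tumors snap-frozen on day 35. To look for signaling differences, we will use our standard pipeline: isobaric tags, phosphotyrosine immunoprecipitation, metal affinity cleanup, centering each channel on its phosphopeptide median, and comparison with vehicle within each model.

Your centering assumes that most sites are back at baseline once a long treatment has stopped. But tissue dosed for weeks need not recover when the drug leaves the circulation. If many sites remain low in your treated channels, centering will lift them all, making suppressed sites look recovered and unchanged ones look activated.

That is a real risk here. On limited evidence, and by an unknown mechanism, weeks of dasatinib can depress phosphorylation of Src family kinases, their substrates and other targets for a further one to three weeks, even in growing tumors. Day 35 is inside that window.

Keep the immunoprecipitation supernatant, analyze it, and correct loading with its channel medians instead. Then compare with vehicle as planned, looking for Src family sites, tensin, CDCP1, DDR1 and ephrin receptors to fall together.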